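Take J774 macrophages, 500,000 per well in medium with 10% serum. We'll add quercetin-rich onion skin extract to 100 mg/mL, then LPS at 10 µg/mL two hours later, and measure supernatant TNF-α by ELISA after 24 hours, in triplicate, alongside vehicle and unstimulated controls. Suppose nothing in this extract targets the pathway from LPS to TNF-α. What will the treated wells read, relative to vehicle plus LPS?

Let's start with what goes into the well. At 100 mg/mL, our medium is 10% extract by weight per volume. Even if only 1% of that is quercetin, we have added about 3 mM, whereas a day's exposure starts harming cultured cells at roughly tens to a hundred or so micromolar. Our serum supplies only about 40 µM albumin, too little to bind it all. Much of the quercetin will precipitate onto the cells and keep the medium saturated. Meanwhile, other phenolics bind proteins and membranes and generate peroxide, while sugars, salts and acids can shift osmolality and pH. The macrophages get two hours of this before LPS arrives, and then need several healthy hours to make most of their TNF-α. They are unlikely to get them.

Next we take the solvent and the LPS. Even a 1 g/mL stock would put 10% solvent in the well, which is toxic if it is DMSO or ethanol, although our matched vehicle wells would reveal that. The LPS dose is saturating, but it is common to both groups and should give a strong response in healthy cells.

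Finally, we carry the supernatant into the ELISA. Polyphenols at this level could bind or precipitate TNF-α and impair its capture, lowering the reading further. Washing should remove most of the extract's colour.

So, assuming a tolerable vehicle, we expect the treated wells to read far below vehicle plus LPS, probably near or below the unstimulated level, mainly because the cells are dead or dying. That would look like powerful inhibition with no pathway effect at all. We should check whether 100 µg/mL was intended, then titrate roughly 1 to 100 µg/mL with viability measured by cell counts and dye exclusion, since quercetin can reduce MTT directly. Spiking TNF-α into cell-free extract medium will check ELISA recovery.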